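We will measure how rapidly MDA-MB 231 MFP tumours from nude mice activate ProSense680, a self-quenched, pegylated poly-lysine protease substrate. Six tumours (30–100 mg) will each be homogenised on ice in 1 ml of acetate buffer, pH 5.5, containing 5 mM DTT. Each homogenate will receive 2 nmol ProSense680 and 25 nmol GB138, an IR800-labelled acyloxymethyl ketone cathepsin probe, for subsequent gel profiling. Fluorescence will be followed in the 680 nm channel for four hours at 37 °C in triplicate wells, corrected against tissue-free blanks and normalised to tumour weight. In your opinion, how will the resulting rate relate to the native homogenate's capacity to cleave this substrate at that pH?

The measured rate will fall far below the homogenate's native capacity, because GB138 irreversibly inhibits the cysteine cathepsins that do most of the ProSense680 cleavage under these acidic, reducing conditions.

This would be harmless if the probe labelled only a small fraction of the enzyme, but 25 nmol in 1 ml is 25 μM. As a rough estimate, each tumour supplies 3–10 mg of protein, and if cathepsins make up 0.1%, that is 0.1–0.3 nmol. The probe is therefore in roughly hundredfold excess, with no clearance or tissue barrier to limit its access. Susceptible enzymes should be largely inactivated within minutes of a four-hour assay. The remaining signal will mostly reflect proteases that GB138 targets poorly, and neither blanks nor weight normalisation can restore the missing activity.

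Split each homogenate, using one aliquot for ProSense680 kinetics and another for GB138 labelling and gels. A third, pretreated with GB138 before adding substrate, would show how much of the cleavage depends on the probe's targets.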